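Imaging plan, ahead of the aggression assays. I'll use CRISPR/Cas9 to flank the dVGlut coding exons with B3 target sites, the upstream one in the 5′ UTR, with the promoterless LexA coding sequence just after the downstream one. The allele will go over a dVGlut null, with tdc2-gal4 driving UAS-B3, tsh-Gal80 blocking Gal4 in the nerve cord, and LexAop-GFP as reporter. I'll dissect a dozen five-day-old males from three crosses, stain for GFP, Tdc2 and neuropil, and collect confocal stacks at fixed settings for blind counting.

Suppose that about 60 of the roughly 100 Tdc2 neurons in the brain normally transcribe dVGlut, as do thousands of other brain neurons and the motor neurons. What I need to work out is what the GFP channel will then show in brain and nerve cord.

Your GFP requires two things in the same cell: B3 must excise the coding exons, and the dVGlut promoter must then transcribe LexA. Other glutamatergic neurons lack B3, while non-glutamatergic Tdc2 neurons excise the exons but leave the promoter silent. If no Tdc2 neurons transcribed dVGlut, the brain should be essentially dark.

I would consider whether the unexcised allele could leak LexA or be disabled. LexA has no promoter and lies beyond the dVGlut stop codon, so appreciable translation is unlikely, and a short recombination site in the 5′ UTR is usually tolerated. Either failure would also be conspicuous: leak would label many Tdc2-negative cells, including motor neurons, and a dead allele over the null would not yield adults. Siblings lacking UAS-B3 would confirm the background.

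Excision is permanent, so transient developmental Gal4 activity or incomplete Gal80 suppression could add cells. That is more likely to produce a few strays than to change the pattern, and your Tdc2 stain and nerve cord stacks will identify them. Five days should be ample for excision and GFP accumulation.

Expect about 60 GFP-positive cell bodies per brain, perhaps slightly fewer, essentially all Tdc2-positive, along with their arbors. The other 40 or so Tdc2 neurons and the thousands of other glutamatergic neurons should remain dark. Nerve cord cell bodies, including motor neurons, should be unlabelled apart from occasional escapers. You may see GFP fibres there from descending brain neurons, which would not indicate that Gal80 had failed.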